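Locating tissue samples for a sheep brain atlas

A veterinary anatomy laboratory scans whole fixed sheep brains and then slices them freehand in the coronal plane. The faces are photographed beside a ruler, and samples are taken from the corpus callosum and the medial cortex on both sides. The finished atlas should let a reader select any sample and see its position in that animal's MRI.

Treat each hemisphere as a separate registration target. Handling widens or narrows the fissure and probably pushes one half ahead of the other. A smooth fit to the entire face misses this abrupt change in depth, just where the medial samples lie.

1. Draw left and right 3D masks, and bring the grayscale photograph to MRI resolution.
2. For each mask, minimize the distance between modality independent neighborhood descriptors through rigid, affine, and in-plane stages, the last using about 32 control points.
3. Release all three displacement components at those points simultaneously, so that depth corrections can replace false stretching.
4. Merge the results as T = wT_left + (1 − w)T_right. Try tapering w from one to zero over a midline band that aligns the callosum without folds.

Set generous depth bounds. Human slabs can need about 6.5 mm, and the range for sheep must be checked, so widen any bound the fit reaches. The taper is untested and the case for blending is visual. Confirm positions against landmarks withheld from fitting.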